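Solution X-ray scattering is supposed to tell me whether peptides have formed β-sheets, through a peak at 4.8 Å. Yet some sheet fibrils give a peak near 6 Å instead, possibly because they pack obliquely. Without infrared spectra, I might declare their sheets gone.

Detergent agarose gels are meant to compare protein aggregates. They preserve only what withstands detergent and separate small assemblies badly, so vesicle samples with very different small assemblies can look alike. Cross-linking first brings out the difference.

Both methods answer for one version of their target and say little about the rest. Now for my own job.

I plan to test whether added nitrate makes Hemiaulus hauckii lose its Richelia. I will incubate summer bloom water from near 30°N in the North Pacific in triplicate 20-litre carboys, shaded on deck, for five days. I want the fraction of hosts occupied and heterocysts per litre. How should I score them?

The obvious choice, counting orange trichomes on filters, also leans on one signature. Orange is my 4.8 Å peak, and the filter, like the detergent gel, limits what I can see. Controls and treatments could both look empty, concealing any real loss.

Neither parallel tells me what the missed form looks like. That comes from field observation: in these blooms Richelia can fluoresce only red and disappear on filters, even with over 99% of hosts occupied. So I will gently concentrate live cells from each carboy, count them on glass, press the coverslip and tease the contents apart. With optics passing red, I will accept any trichome with a terminal heterocyst. Host counts from measured, filtered volumes, multiplied by prevalence and by heterocysts per positive host, will give each carboy's total.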